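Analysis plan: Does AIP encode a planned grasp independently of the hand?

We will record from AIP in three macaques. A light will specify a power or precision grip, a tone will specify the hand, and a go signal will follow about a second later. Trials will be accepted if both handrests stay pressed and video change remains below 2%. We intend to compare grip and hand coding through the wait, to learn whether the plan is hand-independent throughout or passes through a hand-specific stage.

Any claim of a hand-specific stage depends on what the hands do while waiting. Accepted trials can contain tiny movements that reveal the instructed hand, alongside brief post-cue hand tuning. This pairing is known in only one macaque, and the tuning could reflect either those movements or a real cue or selection signal. Step 2 will therefore govern our interpretation.

1. We will store continuous luminance and position traces for both hands, referenced to a period before either cue.

2. Separately for each animal, we will decode hand and grip from accepted trials' motion with a cross-validated linear classifier, covering both cue and delay. We will repeat this with shuffled labels. Reliably beating the shuffles will flag a possible confound, without removing it. We expect grip to be undecodable, although these traces could miss finger shaping.

3. We will ask whether any hand tuning also appears in animals whose motion is uninformative.

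4. To describe shared coding, we will run demixed principal component analysis on the pooled data and on each animal. We will reconstruct activity from only those pooled components that correlate at 0.6 or more with a component in every animal. This largely removes an animal-specific hand transient and costs about 5% of the variance, mostly unrelated to hand. The resulting agreement is partly built in and will not count as evidence that movement caused the removed signal.

5. Where motion is informative, we will compare left- and right-hand firing in trials matched for motion and in equally sized random subsets, which control for the loss of trials.

Where motion decoding stays at the shuffled level, we will interpret hand tuning as usual. Elsewhere, tuning that vanishes only with matching will be reported as movement-linked and will not count against hand independence. Tuning that persists will be reported as a candidate cue or selection signal.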